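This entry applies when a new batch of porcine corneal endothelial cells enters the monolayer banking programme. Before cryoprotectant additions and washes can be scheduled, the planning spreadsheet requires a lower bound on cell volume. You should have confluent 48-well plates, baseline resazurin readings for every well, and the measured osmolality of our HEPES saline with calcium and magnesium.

1. Make both sucrose and NaCl solutions in that saline, at 500 to 4000 mOsm/kg in increments of 500. Neither suffices alone, because apparent tolerance depends on solute. Despite being nonionic, sucrose can be the more injurious to endothelial layers.

2. Weigh additions per kilogram of water and measure the osmolalities. Concentrated sucrose exceeds its ideal osmolality, which can exaggerate a difference.

3. Apply both series on the same plate for 15 minutes, restore isotonic conditions, and reassay after 24 hours of culture, so delayed injury counts.

4. Divide each final-to-baseline ratio by that of equally washed isotonic wells, to allow for growth and handling.

5. Plot the solutes together. Coinciding curves support volume injury, while a gap calls for repeat osmometry and inspection for cell loss. Experience elsewhere is inconsistent, so establish the ranking for your batch.

6. Adopt an osmolality at which neither curve has fallen appreciably, so that both support it. Enter isotonic osmolality divided by this value as the minimum osmotically active fraction.

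7. Verify the finished procedure, because this assay covers neither swelling nor cryoprotectant toxicity.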